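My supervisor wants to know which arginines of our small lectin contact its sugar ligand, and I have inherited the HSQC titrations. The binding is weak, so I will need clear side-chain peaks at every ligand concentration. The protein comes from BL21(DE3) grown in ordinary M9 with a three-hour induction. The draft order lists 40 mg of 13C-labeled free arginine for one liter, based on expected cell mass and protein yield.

Faint peaks could make me miss contacts, so enrichment comes first. The draft's budget trusts feedback inhibition too much. Incorporation follows a sigmoid, staying low through about 40 mg/L and topping 85% at 80–120 mg/L. I will order 100 mg, or put the 40 mg into 400 mL, adding it at an OD600 of 0.6, half an hour before induction. Because other labs' results vary, I will check against unlabeled protein before titrating. The labeled fraction is roughly 0.011 times the labeled-to-reference arginine Cδ–Hδ height ratio, divided by the corresponding methyl ratio.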